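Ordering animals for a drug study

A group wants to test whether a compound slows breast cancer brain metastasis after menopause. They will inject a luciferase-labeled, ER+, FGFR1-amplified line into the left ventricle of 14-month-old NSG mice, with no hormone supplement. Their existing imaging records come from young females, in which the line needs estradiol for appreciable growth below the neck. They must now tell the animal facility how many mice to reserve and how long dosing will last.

Both answers depend on how much cancer develops outside the brain. The records suggest very little, but estrogen dependence reflects the host as well as the cells. Mice over a year old can support brain and body metastases without estradiol, even after ovariectomy. A schedule built around brain disease alone may therefore outlast the animals.

1. Assume that most or all aged mice will develop extracranial tumors. Define humane endpoints for systemic burden alongside the neurological ones.

2. Run a pilot that separates age from hormone status. Use young ovariectomized mice with and without estradiol, and aged mice with and without ovaries. Test the compound's tolerability in aged animals too.

3. Image head and body separately, looking for signals that rise above a tumor-free mouse's background. Confirm brain disease by blinded counts of parenchymal lesions in spaced sections, and identify other sites ex vivo.

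4. Fit the dosing period within the time aged mice take to reach either kind of endpoint. Reserve several months, since their brain disease advances more slowly than that of young supplemented mice.

5. Calculate each arm as N = k/(s × p), where k is the number of affected survivors wanted, s is survival, and p is brain incidence among survivors. Expect age alone to claim about a third. Provisional values of s = 0.65 and p = 0.8 require 20 mice for an expected ten, or 25 for 90% assurance. Substitute your aged pilot rates, counting early systemic endpoints as losses.

6. Measure the response in both regions, because a dependency that appears confined to the brain in young hosts can be systemic in old ones.

These expectations rest mainly on one line in NSG mice and may not hold for yours, so finish the pilot before placing the full order. Why aging permits the growth is unknown, and non-ovarian estrogen may still contribute.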